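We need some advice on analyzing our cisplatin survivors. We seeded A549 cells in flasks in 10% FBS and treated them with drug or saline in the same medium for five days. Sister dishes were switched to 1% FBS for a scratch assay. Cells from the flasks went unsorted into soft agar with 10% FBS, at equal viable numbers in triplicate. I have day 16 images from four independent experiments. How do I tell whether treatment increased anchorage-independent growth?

Compare the cisplatin survivors directly with the saline cells from the same experiment. That pair answers your question.

An additional parental control matters when the cells going into agar have spent the preceding days in reduced serum. Such a history can depress untreated colony formation, even with full serum in the gel, and inflate an apparent gain. Your 1% medium was used only on the scratch dishes. The flasks that supplied the agar stayed at 10%, so your saline cells already provide the full-serum baseline, and no further arm is needed.

Choose one minimum colony size and apply it to every image, preferably with the labels hidden. For each well, divide the colony count by the number of viable cells plated. Average the triplicates, then subtract saline efficiency from cisplatin efficiency within each experiment. Report the four differences, their mean, and a confidence interval, treating the experiment as the replicate.

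If the difference is convincingly positive, you can conclude that the surviving population forms colonies in agar more efficiently than untreated cells.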